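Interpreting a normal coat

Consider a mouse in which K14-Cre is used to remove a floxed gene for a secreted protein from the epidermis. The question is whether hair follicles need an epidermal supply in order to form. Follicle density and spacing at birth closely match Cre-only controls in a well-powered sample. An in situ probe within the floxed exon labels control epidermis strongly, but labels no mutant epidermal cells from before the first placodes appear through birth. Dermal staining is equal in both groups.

A normal conditional knockout can mislead when an early driver spares some cells, concealing a defect that a later driver would expose. Laboratories differ in how often they see this, so check deletion for each cross. Here the exon probe supplies that check, showing loss throughout the target tissue for the whole relevant period. The ordinary reading therefore stands, with little need for another driver. Report that epidermal expression is dispensable for follicle density and spacing through birth. Whether a paralog or the dermis compensates is a separate question for combined deletions.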